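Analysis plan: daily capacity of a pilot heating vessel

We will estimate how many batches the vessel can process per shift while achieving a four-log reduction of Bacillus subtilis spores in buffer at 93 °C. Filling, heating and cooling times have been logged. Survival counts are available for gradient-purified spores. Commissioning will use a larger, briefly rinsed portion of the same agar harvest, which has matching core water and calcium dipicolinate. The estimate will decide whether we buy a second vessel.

Wet-heat survival counts depend on how thoroughly the spores were cleaned. Briefly rinsed spores die more slowly than their purified counterparts, especially after growth on agar, even when core measurements agree. Using the existing counts would therefore understate the hold and overstate capacity.

The capacity calculation will use new curves from the rinsed material. We will divide at least two independent harvests into rinsed and purified portions, matching spore counts, cold storage and preheating. Each will be sampled over time in process buffer at 93 °C. This also checks the effect in our system, since the supporting evidence is limited to a few strains.

We will read the time at which log10(N/N0) reaches −4 directly from each curve. The hold will be the longest time among the rinsed portions, plus a margin for batch variation. Cycle time will add filling, heating lag, cooling and emptying. Capacity will equal shift length divided by cycle time, rounded down.

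The purchase decision will wait until rinsed spores confirm four logs of killing at the vessel's coldest point.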